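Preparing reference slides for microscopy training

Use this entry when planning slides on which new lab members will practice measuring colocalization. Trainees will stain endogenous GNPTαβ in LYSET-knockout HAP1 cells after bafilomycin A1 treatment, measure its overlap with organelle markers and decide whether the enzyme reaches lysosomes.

1. Check the cell line. Long bafilomycin exposure can give Golgi staining in LYSET-knockout SKMEL30 cells, a purely qualitative finding. In these HAP1 knockouts it stabilizes GNPTαβ in lysosomes, so proceed normally.
2. Prepare drug and vehicle coverslips, including wild-type cells, so that accumulation has a baseline.
3. Include GNPTAB-knockout cells, because antibody background can resemble Golgi signal.
4. Co-stain Golgi and lysosomal markers and keep imaging settings fixed, so that slides are comparable.
5. Score specific, drug-dependent lysosomal signal as evidence of delivery.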